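Finding little breakdown product in cells loaded with the fluorescent lipid sulfatide, you might decide that they barely degrade it. In fact, most of the product is exported. It lies in the culture medium, and turnover is underestimated unless that liquid is analysed too.

Biofilm assays invite a related mistake. Dye is extracted from stained bacteria with ethanol, but treated films may retain more than controls, hiding an increase until acetic acid releases the rest. Each procedure assumes that the signal is in the collected fraction, when an important share lies elsewhere.

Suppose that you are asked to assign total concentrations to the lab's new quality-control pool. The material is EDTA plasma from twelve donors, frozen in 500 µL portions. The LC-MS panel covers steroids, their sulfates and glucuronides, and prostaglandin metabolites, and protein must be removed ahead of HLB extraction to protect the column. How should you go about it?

Your uncollected fraction will be the protein pellet. As with the medium and the stained film, nobody reads it, and it probably holds analytes that were bound when the protein came down. Any uncorrected loss would give the pool low target values, against which later batches would be judged.

We do not extract this leftover separately. We digest with proteinase K before it forms, which improves recovery for this panel. Do not substitute phosphoric acid, which can have the opposite effect.

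1. Mix each portion with internal standards for 5 minutes at 4 °C.
2. Add 10 µL of 20 mg/mL proteinase K and 10 µL of 0.25 M CaCl2. Shake vigorously at 37 °C for 15 minutes.
3. Add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, and shake for 10 minutes at 4 °C.
4. Spin cold at 3,200 × g for 10 minutes.
5. Combine 750 µL of supernatant with 450 µL of water, and apply this 25% methanol solution to conditioned HLB.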